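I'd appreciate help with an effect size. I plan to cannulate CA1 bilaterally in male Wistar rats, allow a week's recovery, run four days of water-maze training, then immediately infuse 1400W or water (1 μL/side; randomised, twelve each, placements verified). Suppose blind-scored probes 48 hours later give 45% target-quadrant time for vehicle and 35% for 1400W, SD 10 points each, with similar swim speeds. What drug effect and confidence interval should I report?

Before doing the arithmetic, it is worth asking whether surgery and indwelling cannulas could impair learning enough to distort the comparison. They do cause some local damage, but both groups receive the same implants and a week's recovery, and treatment is randomised. To obscure the drug effect, the impairment would have to leave little memory to disrupt. Your vehicle rats spend 45% of the probe in the target quadrant against a chance level of 25%, so they clearly learned, and there is ample room to detect a decline.

The infusion itself is another possibility, since 1 μL of hypotonic water could disturb CA1 just after training. The volume is matched, however, and the good vehicle performance argues against a disruption large enough to account for the result. Dosing after training also means that the drug cannot have affected performance during acquisition, while the 48-hour delay and similar swim speeds make a motor explanation unlikely.

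The difference, 1400W minus vehicle, is −10 percentage points. With a pooled SD of 10 and twelve rats per group, its standard error is 10 × √(2/12), or 4.08 points. The critical t value on 22 degrees of freedom is 2.074, giving a margin of 8.5 points.

You should report that post-training intra-CA1 1400W reduced target-quadrant time by 10 percentage points relative to vehicle (35% versus 45%; 95% CI for the reduction, 1.5 to 18.5 points; t(22) = 2.45, p ≈ 0.023). If you want a standardised effect as well, Cohen's d is 1.0, with an approximate 95% CI of 0.1 to 1.8. This supports impaired 48-hour spatial memory retention, although the size of the impairment could be anywhere from slight to substantial.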